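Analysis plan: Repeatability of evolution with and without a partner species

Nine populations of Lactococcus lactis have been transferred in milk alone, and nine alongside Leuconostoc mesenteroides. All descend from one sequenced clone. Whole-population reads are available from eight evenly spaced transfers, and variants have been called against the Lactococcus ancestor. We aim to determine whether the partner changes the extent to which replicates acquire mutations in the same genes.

A comparison of every gene ever mutated could credit the partner with changing lasting parallelism when it only changes the number of transients, meaning mutations detected at a single time point. Jaccard similarity divides the genes two populations share by the genes mutated in either. If private transients double that total, similarity halves although the shared changes are untouched. Chance overlap is usually well under one percent for short lists drawn from thousands of genes, so subtracting it cannot compensate. A frequency floor also fails whenever a transient briefly clears it.

We will therefore proceed in this order.

1. We will exclude ancestral, synonymous and low-frequency calls.
2. Within each population, we will record how many samples contain each mutation. Counting by gene would let separate transients pass as persistence.
3. We will derive one gene list from all mutations and another from those present in two or more samples, fixed or not.
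4. We will compare the number of transient-only genes across treatments, sequencing depths and batches.
5. Under each definition, we will subtract mean similarity among monocultures from mean similarity among cocultures. Shuffling treatment labels across the eighteen populations will provide the null distribution, as pairwise values are not independent.
6. We will repeat the filtered comparison after adding back abundant mutations that first appeared in the last sample and so could not recur.

Both versions will be presented with effect sizes and P values, and the filtered version will support any claim about lasting parallel evolution. Transients will be the likely explanation if filtering largely closes the gap and the less parallel treatment has more transient-only genes. If the gap holds, something else contributes. Loss of significance alone will not be read as equal parallelism. We will also note that hitchhikers and mapping errors can pass the filter, while adaptive mutations caught only once will fail it.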